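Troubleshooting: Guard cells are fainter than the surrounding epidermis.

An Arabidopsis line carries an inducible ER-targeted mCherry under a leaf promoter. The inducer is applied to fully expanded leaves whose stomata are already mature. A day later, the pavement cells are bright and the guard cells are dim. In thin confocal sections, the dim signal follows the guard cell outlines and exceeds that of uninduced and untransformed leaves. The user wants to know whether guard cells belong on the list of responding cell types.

Include the guard cells as weakly responding. Dim neighbors are doubtful when an ER-targeted construct also yields free mCherry that can reach them through plasmodesmata, filling their nuclei and cytoplasm. Mature guard cells lack functional plasmodesmata, and these were mature before induction, so the pavement cells could not have supplied their signal by that route. Proceed with ordinary quantification. Outline the guard cells, measure their mean intensity at fixed settings, subtract the value for uninduced guard cells, and report the result across independent leaves. No replacement reporter is needed.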